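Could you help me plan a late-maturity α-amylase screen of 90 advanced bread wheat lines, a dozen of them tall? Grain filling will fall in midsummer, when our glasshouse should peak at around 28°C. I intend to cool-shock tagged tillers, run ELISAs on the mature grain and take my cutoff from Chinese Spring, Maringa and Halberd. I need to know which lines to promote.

An ELISA reading reflects the line's genetics, the shock and the conditions in which the plant grew. Summer shocks can produce more enzyme than winter ones, change the order of lines and turn all three of your standards positive. Your cutoff would rise with them and could admit susceptible lines. This is established at one glasshouse site with maxima like yours, but labs get different results, so build a check into the run.

1. Sow about four pots each of your three standards, Hartog, Janz and a known susceptible semi-dwarf.
2. Shock half of each control's tillers along with the entries, and leave the other half unshocked.
3. Assay both halves at maturity, and read the unshocked standards first. If they are high, look into sprouting, other stress or assay background before scoring anything.
4. If the shocked standards are low and the shocked susceptible line is high, use your intended cutoff for this run. If the susceptible line is low as well, repeat the run, because you have no evidence that the shock worked.
5. If the standards rise clearly with the shock, remove them from the calculation. That comparison reveals the problem without telling you its cause.
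6. In their place, try shocked Hartog and Janz. Experience is that these resistant semi-dwarfs normally stay low, but use them only if they are near their unshocked readings and the shocked susceptible line is high.

The replacement cutoff could reject lines that are as resistant as Halberd, and in practice summer screens are a poor guide to field behavior. Continue to favor resistant 7B alleles, whose carriers have the lowest average readings even after a summer shock.

Promote the lines that pass. Retest any of your twelve tall lines that fail, this time without a shock, since susceptible tall wheats produce the enzyme unaided, and keep those that stay low.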